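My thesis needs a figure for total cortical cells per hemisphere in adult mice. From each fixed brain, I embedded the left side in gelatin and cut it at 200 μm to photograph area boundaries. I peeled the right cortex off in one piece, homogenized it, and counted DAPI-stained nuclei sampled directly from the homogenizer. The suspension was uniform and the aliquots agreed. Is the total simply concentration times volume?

Yes, multiply the mean nuclear concentration by the suspension volume, allowing for any dilution, and then average across mice. Counts of this kind can run substantially low when the counted tissue has first been sectioned and dissected into many small pieces, and those counts need calibrating against an intact hemisphere. Your sections were used only for photographs. The cortex you counted entered the homogenizer whole, so it never went through that handling, and a sectioning correction would inflate your answer. Report the totals with your anatomical boundaries and your treatment of white matter.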